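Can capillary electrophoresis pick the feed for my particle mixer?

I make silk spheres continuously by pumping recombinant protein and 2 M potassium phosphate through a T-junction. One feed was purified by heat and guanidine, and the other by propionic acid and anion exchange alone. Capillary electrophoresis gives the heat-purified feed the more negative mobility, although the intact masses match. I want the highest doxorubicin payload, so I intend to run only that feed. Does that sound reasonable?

Best answer: Run both, because you may be discarding the better feed. Your capillary measures dissolved protein, whereas doxorubicin binds whatever is accessible after assembly. Acid-purified silk with no guanidine treatment can enter a mixer as the less negative material and leave as the more negative particle. Pumping does not erase that purification history.

Use equal protein concentrations, the same total flow, and a silk-to-phosphate ratio of 1:10 at pH 8. Wash the products, measure their zeta potentials in 10 mM NaCl, and look for pores by electron microscopy.

Next, give 1 mg of each product a night in 1 ml of 25 µg/ml doxorubicin in water. Payload is (initial − remaining concentration) × volume / particle mass. Include net-neutral rhodamine B in separate tubes to help distinguish attraction by charge from extra surface area.

The acid feed could carry between one and a half and two times as much, though the evidence is slim and your assay should decide. Its particles may also be larger, so check them against your size limit.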